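Small RNA sequencing is used to uncover viruses in mosquito cell cultures, by reading the fragments that cellular defences make from them. Yet an infected culture can yield essentially none, probably because those defences don't process every resident virus. A method that relies on its subject reacting will overlook subjects that have the property but don't react.

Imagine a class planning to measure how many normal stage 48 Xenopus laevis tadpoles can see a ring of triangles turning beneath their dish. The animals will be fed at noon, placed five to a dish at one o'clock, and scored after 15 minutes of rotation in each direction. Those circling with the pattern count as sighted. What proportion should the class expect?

This count also relies on a reaction. Sight, like the infection, may be there all along, while swimming, like the making of fragments, is what brings it to notice. Recently fed tadpoles often hang motionless, so the proportion will probably be misleadingly low. How low is unknown, since the evidence is bench experience. But if only half swam, even perfect following would give 50%, little better than the roughly 40% that blind animals reach by circling at random.

The class should withhold food for about 24 hours. That means finishing the last meal by one o'clock the day before, transferring the tadpoles to clean medium so that nothing remains to filter, and postponing the noon feed until the test is over. A trial run should confirm that most swim and stay healthy. Prepared that way, something like four in five should follow.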